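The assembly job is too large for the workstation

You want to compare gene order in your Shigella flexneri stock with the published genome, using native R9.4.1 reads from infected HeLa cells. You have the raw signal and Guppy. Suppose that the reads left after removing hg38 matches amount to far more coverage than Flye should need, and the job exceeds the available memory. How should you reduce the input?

That coverage figure is not bacterial depth, because the remainder still contains human reads. Random subsampling preserves the mixture. More memory won't rescue the comparison either, since assembling the full pool yields human repeats posing as plasmids and a chromosome entangled with the largest plasmid.

Reduce the input by selecting for Dam methylation, a mark made by an enzyme that HeLa cells lack.

1. Basecall again with Guppy's all-context modification model, and carry the tags through hg38 subtraction.
2. Locate the Dam recognition sites within each remaining read.
3. Pass the read if any of those sites has a 6-methyladenine call. This works even when it removes around nine reads in ten.
4. Give the passing reads to Flye.

This recovers the chromosome and the real plasmids, but the chromosome can stay in a few pieces of uncertain orientation, so their arrangement is no evidence of an inversion. Compare gene order within the contigs built from the selected reads.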